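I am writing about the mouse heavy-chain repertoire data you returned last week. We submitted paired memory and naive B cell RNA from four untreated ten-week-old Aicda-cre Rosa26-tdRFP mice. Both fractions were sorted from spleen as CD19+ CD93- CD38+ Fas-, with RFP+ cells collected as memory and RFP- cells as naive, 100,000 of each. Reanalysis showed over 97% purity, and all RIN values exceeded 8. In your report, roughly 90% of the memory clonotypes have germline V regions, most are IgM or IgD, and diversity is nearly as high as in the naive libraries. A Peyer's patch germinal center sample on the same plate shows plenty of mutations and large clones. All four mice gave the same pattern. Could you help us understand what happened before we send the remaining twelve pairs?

The likeliest explanation is that the sequencing is accurate, but your RFP+ gate contains mostly naive cells. Developing B cells can express enough Aicda-cre to switch on RFP permanently, and excluding CD93+ cells leaves their mature descendants, which can outnumber memory in young, untreated mice. Reanalysis confirms only that cells match the gate. The Peyer's patch result shows that the workflow detects mutations and expansion.

Please hold the remaining pairs while we distinguish these possibilities:

- Labeled naive cells fit the IgD and high diversity, but this background varies between lines and labs, so check yours. Stain another spleen for IgD, CD73, CD80 and PD-L2, and compare the RFP+ percentage in CD93+ CD23+ transitional cells with that in your mature gate. Similar frequencies would suggest that development explains most of the labeling.
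- Germinal center-independent memory, marginal zone or B-1 cells can also be unmutated. Adding CD21, CD23 and CD43 will help separate them.
- Naive RNA could have entered the memory libraries, although four consistent results make this less likely. We can check for excessive sequence sharing within pairs.

The quickest first step is to split the existing reads by isotype, since mutated IgG or IgA would reveal a conventional memory minority. If that is your target, switched-isotype libraries may rescue the remaining RNA. For new sorts, I'd use immunized mice and collect RFP+ IgM- IgD- cells within your current gate. If you need unswitched memory, exclude marginal zone cells and separately collect RFP+ IgM+ cells expressing CD73, CD80 or PD-L2, accepting that marker-negative memory is lost. If cells are scarce, pool mice rather than widening the gate.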